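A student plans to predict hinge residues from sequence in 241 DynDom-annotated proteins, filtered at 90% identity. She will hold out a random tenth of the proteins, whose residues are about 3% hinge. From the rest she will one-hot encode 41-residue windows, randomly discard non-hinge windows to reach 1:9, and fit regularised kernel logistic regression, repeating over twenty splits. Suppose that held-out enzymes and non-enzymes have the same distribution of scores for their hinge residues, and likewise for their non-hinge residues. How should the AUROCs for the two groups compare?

I'll follow a residue from its annotation to the final number. DynDom labels it, the identity filter decides whether its protein stays, and the split sends that protein to training or testing. In training, its window may be discarded if it is non-hinge. In testing, it receives a score, and AUROC asks how often a randomly chosen hinge residue outscores a randomly chosen non-hinge residue, counting ties as half. That probability depends only on the two score distributions.

Could the discarded windows matter? Training at 1:9 when the natural frequency is about 3% inflates the predicted probabilities, mainly by shifting the intercept, and it may change the fitted ranking somewhat. But all of that happens before the held-out scores, which we are supposing are distributed alike in both groups. Even if enzymes have a different fraction of hinges, AUROC normalises within each class, so that would affect precision and sampling noise without shifting the expected AUROC.

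I also wonder about homologues that survive the 90% filter and land on both sides of the split. They could flatter performance, perhaps more for enzymes. To separate the AUROCs, though, they would have to give the groups different score distributions, which the supposition excludes. They remain relevant only to how well the predictor would transfer to new families.

So I expect the same AUROC for enzymes and non-enzymes, apart from sampling noise. With about 24 proteins held out each time, individual splits may show noticeable gaps, but neither group should be systematically ahead.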